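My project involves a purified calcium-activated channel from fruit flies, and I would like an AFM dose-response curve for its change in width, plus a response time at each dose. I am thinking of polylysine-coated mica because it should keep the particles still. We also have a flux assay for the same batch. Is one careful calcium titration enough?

No, because a titration on one surface cannot separate the channel's behaviour from the effects of mounting it. Adsorption can perturb proteins. Rat P2X4, which is gated by ATP, can need minutes and high doses on polylysine, although it responds within seconds on KCl-treated uncoated mica at pH 7.4 with caged ATP. How much of that comes from the surface, rather than pH or delivery, is unsettled.

You have another protein and a positively charged ligand, so assume neither that it will slow down nor that bare mica will work. Divide one batch between coated and uncoated mica. Above all, give both the same buffer, calcium doses, delivery and scan settings, so that only the surface differs. Record each without added calcium as well, and judge both against your flux assay.

If the coated sample alone falls behind, use less coating or replace it. If both fall behind, examine pH, calcium delivery and protein activity, then try a supported bilayer. If kinetics and dose response are normal on polylysine, go ahead and titrate on it.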